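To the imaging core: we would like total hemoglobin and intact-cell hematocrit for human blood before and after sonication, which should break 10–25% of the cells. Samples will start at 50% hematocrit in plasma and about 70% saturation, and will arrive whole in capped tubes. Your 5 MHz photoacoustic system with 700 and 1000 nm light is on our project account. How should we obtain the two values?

Thank you for the details. Your treatment redistributes an absorber within a turbid sample, which can change the signal without changing the amount, probably through altered scattering. Here, photoacoustic "total hemoglobin" would fall roughly in step with lysis, suggesting a loss that never occurred.

That reading actually tracks intact cells, so we'll measure true total hemoglobin by spectrophotometry of fully lysed, diluted aliquots. For hematocrit, send an unsonicated reference from each donor. We'll spin it to get H0, measure its apparent hemoglobin T0 and each sample's T at fixed geometry, normalized for fluence and gain, and calculate H0·T/T0. Expect agreement with spun values within about 10% up to roughly 15% lysis. Because you'll exceed that, include spare blood so we can correct the estimates with blood–lysate standards covering 0–30%.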